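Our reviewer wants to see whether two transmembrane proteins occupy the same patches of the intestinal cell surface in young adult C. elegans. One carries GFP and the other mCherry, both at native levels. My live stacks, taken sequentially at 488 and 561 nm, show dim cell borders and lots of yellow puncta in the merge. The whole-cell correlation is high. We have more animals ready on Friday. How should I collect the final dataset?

Set that correlation aside for now. Gut granules emit in both channels, producing yellow puncta and apparent colocalization even with sequential scanning.

On Friday, fix part of the batch with hot water alone. This suppresses almost all granule fluorescence under both lasers, and transmembrane fusions tend to come through intact.

1. Wash the worms in S medium with no levamisole, leaving a tiny volume.
2. Add about 1 ml of 95°C water, cool promptly, and transfer back to S medium. Pilot from seconds to a minute and use the quickest treatment that succeeds.
3. Image fixed and live animals, including untagged ones, with the same settings.
4. For each channel, divide background-subtracted gut intensity in fixed untagged worms by its live equivalent. Look for a small fraction.
5. Confirm that each protein's patches and brightness match live, granule-free borders, then recalculate overlap there and along the newly visible membrane.

That last check matters because few reporters have been examined. Expect a rounder lumen, and don't add soluble, peripheral membrane, nucleoplasmic or mitochondrial markers, which heat preserves poorly.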